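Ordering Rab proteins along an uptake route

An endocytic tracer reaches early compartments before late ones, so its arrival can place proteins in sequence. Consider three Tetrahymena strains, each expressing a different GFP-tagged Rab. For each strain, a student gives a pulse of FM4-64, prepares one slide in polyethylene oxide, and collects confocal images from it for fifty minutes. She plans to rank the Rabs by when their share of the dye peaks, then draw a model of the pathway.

Every late time point comes from an old slide. With time under a coverslip, especially in polyethylene oxide, Tetrahymena can form apparent multivesicular phagosomes that accumulate FM4-64. A Rab absent from these bodies would seem to lose dye prematurely, while one present on them could gain a false late peak. Either error could reorder the pathway, although these effects are predictions from qualitative descriptions.

The student should keep labeled cells swimming and mount a fresh aliquot for each time point. A pilot slide establishes how soon large stained bodies with internal vesicles become common, which sets the slide lifetime. Ordinary food vacuoles and posterior endosome clusters do not count.

Using a fixed rule, with GFP hidden, she then inspects the dye throughout each cell and images only those with few or no such bodies. She records rejections for each strain, reporting any structures present immediately in just one as a possible phenotype.

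Before ranking the peaks, she compares fresh and older mounts at equal times after labeling. A difference between them points to mounting.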